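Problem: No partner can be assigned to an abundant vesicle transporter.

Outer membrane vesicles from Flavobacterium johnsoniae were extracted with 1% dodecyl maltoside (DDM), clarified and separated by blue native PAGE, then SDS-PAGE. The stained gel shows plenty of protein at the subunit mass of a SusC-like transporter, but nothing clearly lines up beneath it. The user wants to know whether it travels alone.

Partners are recognised by vertically aligned spots, so smearing in the native dimension can conceal even abundant complexes. Solubilised lipid is the suspected, unproven cause, and further clarification is unlikely to remove it.

Before adding dye, mix one volume of extract with nine of chilled native sample buffer containing 0.5% DDM. Reduce this to one volume in a 100 kDa regenerated cellulose ultrafilter. Avoid tighter membranes, which accumulate DDM micelles. Remeasure the protein and rerun it beside an equal load of unwashed extract to see whether partners emerge.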